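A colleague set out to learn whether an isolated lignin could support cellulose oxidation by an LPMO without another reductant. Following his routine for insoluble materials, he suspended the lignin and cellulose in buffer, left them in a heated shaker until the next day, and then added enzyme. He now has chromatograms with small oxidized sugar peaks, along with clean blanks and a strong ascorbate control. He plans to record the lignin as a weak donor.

That verdict is premature, because the day before enzyme addition may itself have reduced the signal. Although soluble phenolics seem to carry electrons from lignin, keeping lignin and cellulose warm in buffer can lower the eventual yield even when nothing is poured off. The ascorbate control shows that the enzyme works, but cannot show what fresh lignin would have done.

He should repeat the assay from dry lignin, adding cellulose, buffer and enzyme in the same session with the same brief delay for each tube. Suitable starting amounts are 10 mg/mL lignin, 2% w/v swollen cellulose and 25 mg enzyme per gram of cellulose, shaken for 24 hours at pH 5 and 50 °C. Rinsing the old solids is no remedy, since washed lignin retains little activity.

The effect is not well established, and experience varies among labs, so he should include his original schedule in replicate with equal enzyme time. If dividing the held blank-corrected oxidized peak area by the fresh one gives clearly less than one, he should abandon the soak.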